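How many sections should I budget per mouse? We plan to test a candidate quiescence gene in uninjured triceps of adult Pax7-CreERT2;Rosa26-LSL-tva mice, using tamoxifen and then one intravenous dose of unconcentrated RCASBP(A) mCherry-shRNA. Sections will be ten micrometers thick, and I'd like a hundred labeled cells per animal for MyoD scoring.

That depends on the yield of a method working outside its preferred conditions. Such yields needn't be zero, but they can depend heavily on exposure. RCAS favors dividing cells, so one dilute dose into resting muscle could leave you cutting empty sections and deciding that injury is essential.

Concentrated RCAS, injected repeatedly by tail vein, can transduce enough satellite cells without it. Dose on three consecutive days from the third day after tamoxifen, and collect three weeks later. Control-labeled single cells should be over 95% Pax7+ and under 5% MyoD+, against which added MyoD and fiber labeling reveal activation.

Experience elsewhere is inconsistent, so get your number from a pilot, including TVA-negative mice and EdU during dosing. Multiply Pax7+ cells per section by the fraction labeled, and divide a hundred by that to get the sections needed for each stain.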